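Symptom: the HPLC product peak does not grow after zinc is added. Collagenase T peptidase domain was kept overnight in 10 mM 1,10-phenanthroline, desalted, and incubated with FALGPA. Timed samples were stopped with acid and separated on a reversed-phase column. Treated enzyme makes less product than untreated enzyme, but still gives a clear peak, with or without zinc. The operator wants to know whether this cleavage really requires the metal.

Whether this domain can regain activity depends on which chelator it met. Overnight phenanthroline removes about half the activity for good, whether you then supply zinc, calcium or both. EDTA inactivation reverses when both metals are returned. Because the difference lies in the protein, it affects peak areas just as it does absorbance traces. Your failed rescue is no evidence against zinc dependence.

1. Start again with fresh enzyme. Hold it in 10 mM EDTA overnight at 4 °C, beside a mock without chelator.
2. Desalt both into 250 mM Tricine, 400 mM NaCl, pH 8.2. Tricine binds zinc, so retitrate zinc if you use another buffer.
3. Dilute to 0.1 mg/ml and split each four ways: no metal, 10 µM ZnCl₂, 10 mM CaCl₂, and both. Leave for 30 minutes at 4 °C.
4. React about 10 µg/ml enzyme at 25 °C in matching buffers with 0.03 to 3.5 mM FALGPA. Include an extra stripped sample with 1 mM EDTA in the reaction.
5. Stop samples while product formation is linear, convert peak areas to rates using a product standard, and fit v = Vmax[S]/(Km + [S]). Repeat the triplicates independently.
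6. Express rates relative to the mock given both metals. An unsupplemented reference may be only half active, doubling apparent recovery.

Expect little from either metal alone and around a fourfold increase from the pair, mainly in Vmax. The stripped sample will still give a product peak. For the lowest baseline, use the reaction containing EDTA, which should fall below a quarter of full activity, instead of stripping repeatedly.

This guidance rests on overnight treatment of the isolated domain with one peptide, and results elsewhere are mixed. Verify it by taking a little of your preparation through both chelators and all four additions.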